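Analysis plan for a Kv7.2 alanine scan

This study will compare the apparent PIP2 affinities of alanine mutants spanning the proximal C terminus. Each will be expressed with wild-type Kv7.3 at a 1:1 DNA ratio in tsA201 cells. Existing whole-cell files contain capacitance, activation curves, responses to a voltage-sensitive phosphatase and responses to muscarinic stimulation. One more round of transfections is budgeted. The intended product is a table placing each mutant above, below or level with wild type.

Primary endpoint: The remaining transfections will compare each heteromer with and without PIP5K, which elevates PIP2, at constant channel DNA. We will tabulate absolute density at +40 mV and F = mean density with PIP5K / mean basal density. Pairs whose bootstrap interval for the difference in F includes zero will be tied.

Classification: Depressed basal density, high F, complete rescue and normal surface expression will indicate lower apparent affinity, even when decay is slow. Higher affinity will require healthy basal density and low F as well as slower decay. Partly rescued mutants will go unranked, and a pore mutant will serve as a control.

Secondary endpoints: Decay and recovery half-times will be reported as distinct kinetic traits, alongside muscarinic inhibition. None will determine rank, because a mutant with a greater PIP2 requirement can withstand both forms of depletion and land at the wrong end of the table.

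Validation: That behavior is known from just one position, and F also reflects gating. Key placements will therefore be tested against diC8-PIP2 concentration-response curves in excised patches.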